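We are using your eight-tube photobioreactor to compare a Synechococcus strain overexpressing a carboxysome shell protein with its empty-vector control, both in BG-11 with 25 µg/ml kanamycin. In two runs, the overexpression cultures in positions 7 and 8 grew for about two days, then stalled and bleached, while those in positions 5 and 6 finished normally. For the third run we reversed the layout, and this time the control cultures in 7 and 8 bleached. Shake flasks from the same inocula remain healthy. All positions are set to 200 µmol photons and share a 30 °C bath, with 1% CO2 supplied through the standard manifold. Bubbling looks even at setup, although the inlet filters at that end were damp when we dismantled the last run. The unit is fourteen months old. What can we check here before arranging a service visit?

The likeliest cause is that the damp inlet filters are restricting gas flow to positions 7 and 8 during the run, leaving those cultures short of CO2 under full light. Your reversed layout and healthy flasks point to the positions rather than the strains.

Please fit new, dry hydrophobic filters and check those lines for condensate, kinks and leaks. If you use a humidifier, make sure it is neither overfilled nor warmer than the tubing, and add an empty trap bottle after it. Mount the filters above the cultures so condensate drains away. Measure each tube's outflow at setup and daily, using an inverted, water-filled cylinder, because bubbling is hard to judge by eye.

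If flow holds steady, check for excess light by comparing all eight positions with a PAR meter, and recalibrate any that read high. Then compare temperatures in tubes 5 to 8 after several hours with the lights on. If they differ, check the bath level and circulation.

To confirm the fix, run one strain in all positions for four days, with the gas lines for 7 and 8 swapped with 5 and 6. Bleaching that moves implicates the gas supply. If it recurs with dry filters, or light or temperature stays uneven, send us the readings and serial number so we can arrange service.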